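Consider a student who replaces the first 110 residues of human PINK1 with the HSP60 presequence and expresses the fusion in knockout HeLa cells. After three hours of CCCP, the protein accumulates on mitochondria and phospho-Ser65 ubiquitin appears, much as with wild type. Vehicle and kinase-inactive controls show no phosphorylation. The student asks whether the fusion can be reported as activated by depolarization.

The HSP60 presequence delivers this fusion through the TOM complex, with the helix beginning at Ile111 intact. Accumulation without detectable phosphorylation is a concern when PINK1 is anchored directly in the outer membrane, probably because it bypasses TOM. Laboratories differ on that point, so anyone using an anchor should check it by phospho-ubiquitin blot. This construct has no such anchor, and the ordinary reading holds. The student should normalize to a mitochondrial loading control, express the signal relative to depolarized wild type, and report the fusion as activated.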